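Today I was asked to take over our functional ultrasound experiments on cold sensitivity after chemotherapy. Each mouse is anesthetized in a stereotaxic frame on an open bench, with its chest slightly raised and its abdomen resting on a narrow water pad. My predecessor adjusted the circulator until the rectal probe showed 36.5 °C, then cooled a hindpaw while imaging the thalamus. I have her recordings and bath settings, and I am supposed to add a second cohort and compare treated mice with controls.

Before anything else, I need the temperature where the abdomen presses on a water channel, measured in the frame with the core stable. Copying her rectal target would tell me only that enough heat gets in. The rise of the contact above core is roughly (heat loss − metabolic heat) / (contact area × conductance per unit area), and an open bench and a narrow pad both push it upward. The belly could be at 44–47 °C with the back around 35 °C. Heat nociceptors start up near 40–42 °C, so I could be studying cold pain in an animal that is also receiving noxious heat.

I will check thin probes against a reference thermometer at the rig. Besides the channel site, I want the mid-trunk and front edge of the contact, plus back, scalp and air. Each gets its own column, because averaging would erase the very spot I am looking for.

If a contact reads over about 39 °C, I have to reduce the heat the mouse loses. My best option is to enclose the frame, lay the animal on a grid, and heat floor and shell separately until the air is about 36 °C. I will accept the arrangement when rectal, dorsal and ventral probes all stay within about half a degree of target. I will also measure the cold stimulus on the paw itself and compare it with those readings.

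Her recordings need the same survey, using her pad and bath settings, before I consider pooling cohorts. If I cannot recreate them, I will write that skin temperature went unmeasured, that floor heating can leave ventral hot spots of 40–47 °C, and that this may confound the comparison.

I should not overclaim. Those ranges come from sparse evidence on scanner cradles, and the receptors may be cooler than my probe. Belly heat might suppress paw responses through diffuse noxious inhibitory control, but I cannot promise that removing it will strengthen our signals.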